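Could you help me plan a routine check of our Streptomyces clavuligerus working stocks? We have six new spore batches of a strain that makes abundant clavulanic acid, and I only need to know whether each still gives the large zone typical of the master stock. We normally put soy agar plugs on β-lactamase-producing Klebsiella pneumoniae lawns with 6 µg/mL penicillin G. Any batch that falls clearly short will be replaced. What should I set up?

Keep your usual 6 µg/mL plates and compare each batch directly with the master stock.

That concentration causes trouble when a blank plate is taken to mean that an isolate makes no inhibitor. Weak activity can be invisible there, probably because partly inhibited enzyme still protects the lawn, and such searches need plates at 0, 6 and 60 µg/mL. You are following abundant clavulanic acid production, however, and would replace a batch whether it made little or none. Detecting faint activity would change no decision.

1. Grow the six batches and the master stock on the same lot of soy agar, with similar inocula and agar depth. Sample them together on day 7 or 8.

2. Add 10 µL of 60 mg/mL penicillin G stock per 100 mL of cooled molten agar, seed it with your indicator as usual, and pour to an even depth. Pour matching plates without penicillin, since this species also makes antibiotics.

3. Cut equal plugs and place replicates from each batch on both kinds of plate. Give every plate a master stock plug and a sterile soy agar plug.

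4. Incubate under your normal conditions. Accept the run if the lawn is confluent, the sterile plug gives no zone, and the master stock gives its familiar large zone with penicillin.

5. Measure the diameters and pass batches whose penicillin-dependent zones match the master stock within your normal variation. Clearing without penicillin reflects antibiotic activity and should not be credited to clavulanic acid.

6. Replace batches that fall clearly short, recording them as "below reference" along with the medium, culture age and dose.

If you ever need chemical confirmation of clavulanic acid, use HPLC of an imidazole-derivatized aqueous extract. For this stock check, your established plates are adequate.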